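Timing the loss of fluorescent cargo from the Golgi is meant to reveal which proteins drive export. Yet disabling a sorting factor may slow it little, because unsorted cargo still leaves in tubules that depend on microtubules.

Protease inhibitors are likewise meant to reveal which enzyme cuts a protein. But annexin A2 is cut at nearly the same place by two enzymes, so inhibiting either leaves a similar fragment. In both tests, a spare route preserves the signal.

**Exercise**

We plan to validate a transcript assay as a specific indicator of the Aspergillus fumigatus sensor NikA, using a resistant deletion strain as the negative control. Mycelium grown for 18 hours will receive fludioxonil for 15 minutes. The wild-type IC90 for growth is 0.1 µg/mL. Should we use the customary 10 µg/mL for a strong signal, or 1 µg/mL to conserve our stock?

**Solution**

A negative control made by removing one route stays negative only while no other route operates. The deletion corresponds to the disabled factor or enzyme, and the transcripts to the persisting signal. At 10 µg/mL another input contributes, so the control would respond and a useful assay might be rejected.

Despite the mutant's resistance, signaling partly bypasses NikA at 100 times the IC90, whereas it requires NikA at 1 and 10 times. This bypass, unlike the tubules or proteases, has no known mechanism to inhibit. Choose 1 µg/mL, after a pilot giving both strains vehicle and 0.1, 1 and 10 µg/mL. Specify the dose range in which only wild type responds.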